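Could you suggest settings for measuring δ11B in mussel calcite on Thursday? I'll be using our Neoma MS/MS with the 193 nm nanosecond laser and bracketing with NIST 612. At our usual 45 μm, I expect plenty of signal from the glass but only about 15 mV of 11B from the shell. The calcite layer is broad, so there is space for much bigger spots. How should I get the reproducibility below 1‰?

Enlarge the glass beam along with the shell beam, taking both to 80 μm at about 4.5 J/cm² and 12 Hz. Opening only the shell beam makes δ11B read high on your instrument, the reverse of what happens on a Neptune.

The change roughly triples the area, which should bring you to the 40 mV or so where reproducibility is typically better than 1‰. Measure a homogeneous carbonate standard under the same conditions and confirm that it gives its accepted value. Then keep those settings for every mussel and every bracket.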